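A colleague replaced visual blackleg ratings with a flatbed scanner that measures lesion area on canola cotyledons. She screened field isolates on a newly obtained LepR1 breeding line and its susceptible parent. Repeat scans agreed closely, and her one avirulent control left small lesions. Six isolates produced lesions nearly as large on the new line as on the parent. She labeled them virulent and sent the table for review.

The areas may be accurate, but the six labels are premature. A host background that weakens LepR1 lets some avirulent isolates make large lesions, and a scanner records those as faithfully as any others. Other avirulent isolates remain contained on the same host, so one well-behaved control leaves this new line unvalidated.

She should change the labels to undetermined and repeat the assay with LepR1 in a background that expresses it strongly, such as a verified Topas introgression line. Plain Topas belongs in every run and must become fully diseased. Several known avirulent isolates and one virulent isolate should define the area cutoffs, since visual thresholds do not convert directly into square millimeters. She should measure about 32 lesions from eight seedlings at each of days 10 and 14 and plot the individual areas, looking for mixtures or late expansion.

Lesions that stay clearly restricted on the validated line indicate avirulence, whatever the first scans showed. Only isolates approaching their lesion size on Topas should regain the virulent label.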